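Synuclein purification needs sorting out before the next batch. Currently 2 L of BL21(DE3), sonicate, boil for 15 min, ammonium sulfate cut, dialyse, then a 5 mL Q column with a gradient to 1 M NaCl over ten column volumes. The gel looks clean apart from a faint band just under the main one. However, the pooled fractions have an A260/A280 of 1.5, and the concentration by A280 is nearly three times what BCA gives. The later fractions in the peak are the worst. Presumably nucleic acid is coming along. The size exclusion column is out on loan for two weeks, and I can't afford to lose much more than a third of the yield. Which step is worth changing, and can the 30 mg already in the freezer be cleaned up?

Add an acid precipitation after the boil, and yes, the frozen material should be recoverable. Nucleic acid fits, since it survives boiling and elutes from Q just behind synuclein. Check how that 30 mg was measured, though, because by A280 it would really be nearer 10 mg.

For the next batch, bring the cleared, cooled supernatant to pH 3.5 with HCl, stir for 20 to 30 minutes on ice, and spin at 20,000 g for 20 minutes. Much of the nucleic acid precipitates with contaminating proteins while synuclein stays soluble. Don't linger near its pI of 4.7, and neutralise the supernatant promptly before the ammonium sulfate cut. If you prefer to avoid acid, use streptomycin sulfate at 10 mg/mL for 15 to 30 minutes on ice, then spin. Either way, flatten the Q gradient to 0 to 500 mM NaCl over 20 column volumes, followed by a 1 M strip. Expect synuclein around 300 mM.

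For the frozen stock, try 1 to 2 mg first. Dialyse into 20 mM Tris, pH 8, with 2 mM magnesium chloride, and digest with Benzonase at about 50 U/mL for an hour at room temperature. Clean the Q column with 1 M NaOH, re-equilibrate, and run the shallow gradient. Pool fractions with A260/A280 below about 0.8 and reasonable agreement between A280 and BCA. I'd expect losses within your limit, but keep the side fractions to rerun. If trace nuclease would matter downstream, try the shallow gradient alone.

The faint lower band may be truncated synuclein, so check by intact mass, as C-terminal truncation speeds aggregation. Include EDTA and protease inhibitors at lysis. Until the size exclusion column returns, a 100 kDa spin filter will remove large aggregates before assays.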